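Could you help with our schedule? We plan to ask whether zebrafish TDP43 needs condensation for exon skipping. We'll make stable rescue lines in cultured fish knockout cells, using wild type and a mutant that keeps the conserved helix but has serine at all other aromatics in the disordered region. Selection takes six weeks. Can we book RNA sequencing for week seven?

Before booking, consider that everything rests on one wide-ranging mutant. Where the same parts do two jobs, altering them disturbs both, and the outcome gets read as if only one had changed. Bacterial geneticists see this when mutating a small RNA breaks its pairing at two sites on a messenger, so that repairing only one makes a true interaction look false.

Your aromatics may serve both condensation and splicing itself. If so, the sequencing would list splicing defects that you would wrongly assign to condensation.

In human TDP43, a preserved helix is insufficient: two tryptophans in the flank support skipping, although droplets persist without them. Serine at just the phenylalanines stops condensation and spares most skipping. For the fish protein this is only a suspicion, so schedule a transient pilot first. Count each aromatic type, replace the commonest with serine, and mutate the rarer ones separately. Compare condensation and reporter skipping at matched expression. Begin selection with the smallest change that prevents condensation, and count your six weeks from then.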